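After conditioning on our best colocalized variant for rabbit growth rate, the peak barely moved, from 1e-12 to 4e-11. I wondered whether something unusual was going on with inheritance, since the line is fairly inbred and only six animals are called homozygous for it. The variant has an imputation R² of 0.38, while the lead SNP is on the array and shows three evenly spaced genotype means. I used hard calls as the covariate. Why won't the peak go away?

Your covariate is probably too poorly measured to absorb the signal. At an imputation R² of 0.38, it captures little of the true genotype, and hard calls discard more. That could also explain the scarce homozygotes, while the lead's evenly spaced means indicate ordinary additive inheritance.

Rerun using dosages, then condition on the array lead instead, keeping the same animals and relationship matrix. If the lead removes the peak, you have one signal that it tags better. If a substantial peak remains, look for a second signal.

Dosages can't recover missing information, so a surviving peak won't exclude your candidate, and the colocalization itself is provisional. To settle it, genotype the variant directly by KASP, or reimpute using sequenced rabbits from your line. If the two variants prove almost perfectly correlated, conditioning won't separate them.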